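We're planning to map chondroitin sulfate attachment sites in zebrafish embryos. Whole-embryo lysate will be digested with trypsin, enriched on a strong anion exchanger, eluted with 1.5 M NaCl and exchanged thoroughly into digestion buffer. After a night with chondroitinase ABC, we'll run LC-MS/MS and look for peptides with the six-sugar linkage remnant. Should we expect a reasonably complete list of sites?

Most people would worry about the salt, but your buffer exchange takes care of that. I'm more interested in the large molecules that share your target's charge, since neither step separates them from it. Impurities that survive a purification can hamper the reaction that follows, and the weakest positives vanish first. In blood culture sequencing, extracts enriched for microbial DNA can quickly put nanopores out of action, probably because of what comes through with the DNA.

Whole embryos are rich in nucleic acids. In preparations from culture medium, these co-purify with glycosaminoglycans and inhibit chondroitinase ABC enough that eight-sugar remnants can predominate after overnight digestion. For tryptic embryo digests that is only a suspicion, but it would make your list too short, with no warning from the software.

You can settle it by splitting one enriched, desalted sample. Incubate half with benzonase at 37 °C for two hours in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2, and half in buffer alone. Heat and ultrafilter both, then add chondroitinase. Search for 993.2809 + 379.1115n + 79.9568s Da on serine, where n is zero to four extra disaccharides and s counts sulfates. If nuclease shifts the signal towards six sugars, use it before the lyase in every preparation.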